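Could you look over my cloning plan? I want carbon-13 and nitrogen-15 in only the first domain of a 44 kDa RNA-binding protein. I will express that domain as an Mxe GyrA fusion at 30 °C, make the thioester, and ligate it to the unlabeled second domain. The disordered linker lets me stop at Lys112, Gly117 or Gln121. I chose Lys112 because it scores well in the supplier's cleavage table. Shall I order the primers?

Order them for Gly117, with another junction as backup. Lys and Gln can hydrolyze during expression, leaving up to half your labeled domain unable to ligate. Glycine usually survives and, despite its ranking, releases well with 200 mM MESNA in strongly buffered HEPES, pH 7.4, given at least 12 hours at room temperature.

Experience differs between labs, so first express it unlabeled for six hours at 25 °C. On a thiol-free gel, calculate loss as free intein / (free intein + fusion), using intensities divided by molecular mass. Verify release and ligation before buying isotope.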